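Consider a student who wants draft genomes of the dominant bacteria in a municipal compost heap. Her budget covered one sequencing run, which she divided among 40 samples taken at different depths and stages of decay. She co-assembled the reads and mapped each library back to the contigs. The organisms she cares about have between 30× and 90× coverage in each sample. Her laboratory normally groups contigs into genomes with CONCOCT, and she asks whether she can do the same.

Data like these arise because a sequencer draws fragments roughly at random, so each contig's coverage is a noisy measure of its genome's abundance. Contigs from one genome rise and fall together across samples. CONCOCT finds them by adding pseudocounts, taking logarithms and fitting Gaussian clusters.

Now, when would dividing one run among 40 libraries worry us? It would if each library were left with only 1× or 2×. Near zero, chance and the pseudocount distort the profile, and we would want fewer, deeper samples or a multinomial model of the raw counts. Reports on that penalty are mixed, so in that position you should check it by simulating your design.

But look at her depth. Her targets have at least 30× in every sample. The pseudocount is negligible, and the logarithms are stable. She should run CONCOCT as usual, with one coverage column per sample. Afterward, she should assess completeness and contamination with single-copy genes and check taxonomic agreement wherever references exist.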